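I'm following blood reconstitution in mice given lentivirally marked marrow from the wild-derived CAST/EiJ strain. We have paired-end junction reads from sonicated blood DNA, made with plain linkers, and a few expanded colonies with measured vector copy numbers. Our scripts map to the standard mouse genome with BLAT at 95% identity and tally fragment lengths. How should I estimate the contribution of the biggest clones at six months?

Your donor strain differs substantially from the C57BL/6J reference. Where variants or indels cluster beside an insertion, nearly every read from that clone can fall below 95% identity. Even your biggest contributor could disappear without warning.

Remap with BWA-MEM and drop the whole-read cutoff. Instead, demand a perfect match over the first three genomic bases, at least 60 aligned bases, and high mapping quality for reads in repeats. Set ambiguous placements aside and merge positions within about seven bases.

Next, compare each site's share of reads with its share of fragment lengths. A much lower fragment share at a leading site suggests that it has used up the available lengths, which statistical correction does not fully repair. Use reads to check those clones, allowing for PCR bias, and add unique molecular identifiers to future linkers.

This behavior is known from one cell line, so verify it in your material. Colonies with k copies should show k major sites near 1/k, and a single-copy colony diluted into polyclonal DNA should track its input fraction.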